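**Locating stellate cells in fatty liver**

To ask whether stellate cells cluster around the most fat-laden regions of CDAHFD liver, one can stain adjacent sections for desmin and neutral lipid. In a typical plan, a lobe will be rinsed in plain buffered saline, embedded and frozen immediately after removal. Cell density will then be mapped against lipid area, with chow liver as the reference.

Standard collection is sufficient for this purpose. A different precaution applies when CDAHFD liver is digested to release living stellate cells. Experience from one facility shows consistent bacterial contamination of those isolates, which is reduced by antibiotics in the buffers that follow EGTA perfusion.

Immediate freezing leaves no interval for bacterial growth, and the sections are never cultured. The rinse therefore needs no supplement. Freeze tissue from both diets promptly, keep it frozen until sectioning, and stain by the usual methods.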